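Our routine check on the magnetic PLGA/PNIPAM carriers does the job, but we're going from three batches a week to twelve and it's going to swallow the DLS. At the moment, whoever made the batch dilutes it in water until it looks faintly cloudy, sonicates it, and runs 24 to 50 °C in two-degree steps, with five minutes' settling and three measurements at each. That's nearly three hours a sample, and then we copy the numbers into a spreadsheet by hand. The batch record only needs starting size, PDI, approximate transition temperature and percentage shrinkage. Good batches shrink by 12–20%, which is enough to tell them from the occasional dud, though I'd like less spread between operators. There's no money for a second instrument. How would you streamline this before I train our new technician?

I'd replace the ramp with one jump and a short transition scan. For size, PDI and shrinkage, measure at 24 °C, then heat straight to 50 °C at a fixed, recorded rate of 10 °C/min or faster. Keep five minutes' settling and three measurements at both. If your PNIPAM is uncrosslinked, faster heating may give considerably more shrinkage, so the 12–20% window needs re-establishing. Crosslinked carriers should read much as before.

For the transition, take single measurements on a fresh aliquot after two minutes' settling at, say, 30, 32, 34, 36 and 40 °C. Together that should take about 50 minutes, or ten hours a week.

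The operator spread probably comes mostly from diluting by eye and variable sonication. Choose one mass concentration matching a good current preparation, perhaps 0.1 mg/mL, and fix the water source, volume, sonication time, bath position and delay before measuring. Keep the bath cool so the carriers don't start partly collapsed, and keep samples away from magnets.

Save both sequences as instrument methods and export to a spreadsheet template. Have it calculate shrinkage from the jump's Z-averages and interpolate the temperature at half the scan's own total change. If that proves noisy, use duplicates at the middle points.

Before switching, check that old runs give the same transition using only those temperatures. Then run at least three good batches and some duds both ways to set provisional limits and confirm that duds still stand out. Keep the full ramp, with its old limits, for borderline or failed batches. For training, have the technician and an experienced operator each prepare the same batch three times, aiming for shrinkage within about two percentage points.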